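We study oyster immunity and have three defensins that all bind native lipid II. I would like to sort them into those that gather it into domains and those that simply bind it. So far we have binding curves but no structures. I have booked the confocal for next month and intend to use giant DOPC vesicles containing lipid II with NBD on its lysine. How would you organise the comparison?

A quick screen with that probe could put a clustering defensin in your "simply binds" group. Any of the three might use the pentapeptide, and a dye there can suppress patches entirely. Your categories could then reflect tolerance of the dye.

Put NBD at the omega end of the tail instead. Phosphorylate omega-azido undecaprenol and build azido-lipid II using MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. Attach NBD-alkyne by copper-catalysed click chemistry, purify over DEAE cellulose and measure the yield by phosphate assay. Image each defensin at 488 nm on vesicles holding about 0.4 mol% probe, alongside untreated vesicles.

Then verify every assignment without dye. Use atomic force microscopy to look for assemblies on supported bilayers with 1 mol% native lipid II and with none. This also guards against a defensin that needs an unmodified tail.

How often the lysine label misleads is unknown, as the evidence is narrow. For any negative, try both probes and compare their binding with that of native lipid II, although normal binding does not prove normal assembly.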